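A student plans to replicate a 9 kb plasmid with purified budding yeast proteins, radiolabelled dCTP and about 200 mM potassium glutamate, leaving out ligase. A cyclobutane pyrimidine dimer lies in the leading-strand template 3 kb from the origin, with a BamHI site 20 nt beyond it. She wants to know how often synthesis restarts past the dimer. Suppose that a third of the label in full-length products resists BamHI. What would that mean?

1. Identify the nascent strands in the resistant DNA before interpreting its amount. How should she do this?

She should cut the labelled products near the origin, removing the other fork's arm, and gel-purify full-length DNA. Next comes the BamHI digest, with DpnI (1 μL of a 1:25 dilution) added during its final 5 min to eliminate unreplicated methylated template. She then separates the survivors on a native gel and denatures them for a second dimension. Re-primed molecules yield both a stalled strand, here about 3 kb, and a restart strand. Both must be absent when the template is undamaged, and also when the origin-firing factor Mcm10 is left out. With these results, one cut establishes re-priming.

2. Why can't she report the resistant third as restart?

A gap protects the site in re-primed daughters, but they are not the only survivors. Under these conditions some lagging-strand daughters withstand BamHI as well, by a mechanism that remains unclear. They show up as Okazaki fragments in the second dimension. Their label is part of her third, so that figure would overstate the re-primed DNA.

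3. What should she do if those fragments interfere with her measurement?

With a template carrying the sites out to about 85 nt, she should first use the complete working digest: BamHI, PmlI and AgeI-HF, 1 μL each, in 1X CutSmart at 37°C for 1 h. It eliminates nearly all the contamination, and restart strands persist. Daughters with gaps ending before the farthest site are lost, so the remaining signal is a minimum. The improvement may reflect distance or merely more opportunities to cut. She should therefore split one sample four ways, among BamHI, three times as much BamHI, the farthest enzyme and the trio, and adopt the digest that removes Okazaki fragments with the least loss of restart signal.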